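A lung-function reference is meant to tell you how much air a healthy person of a given age should exhale. One pooled across ancestry groups predicts more for the very old than any of the earlier group references did. Probably the groups with larger volumes dominate the oldest data, so the age curve partly tracks who was measured.

Now take a strip that separates a blood drop into red cells and plasma. The plasma looks even, but protein recovery is highest next to the red cells, and nobody knows why. Cut one strip there and another farther along, and identical blood gives different answers.

In both cases, a number seems to describe the whole while the part supplying it changes.

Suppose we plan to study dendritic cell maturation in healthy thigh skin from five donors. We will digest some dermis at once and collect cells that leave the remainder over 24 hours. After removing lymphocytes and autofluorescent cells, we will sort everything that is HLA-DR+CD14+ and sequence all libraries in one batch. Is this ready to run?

Ask who contributes at each time. Our hours in culture correspond to age, and cell subsets to ancestry groups. The digest takes the full length of the strip, whereas migration takes one end. Any genes typical of the cells left behind will seem to switch off, and we will put them on a maturation list where they don't belong.

So the plan needs amending. Dermal CD14+ cells include CD1c− macrophages and CD1c+ dendritic cells, and the emigrants can be almost wholly the second kind. Add CD1c to the panel and sort CD14+CD1c+ cells from both preparations. Pilot the yield, because they are scarce. And since laboratories differ over this finding, digest the dermis after migration and check that the CD1c− cells are still inside it and rare outside.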